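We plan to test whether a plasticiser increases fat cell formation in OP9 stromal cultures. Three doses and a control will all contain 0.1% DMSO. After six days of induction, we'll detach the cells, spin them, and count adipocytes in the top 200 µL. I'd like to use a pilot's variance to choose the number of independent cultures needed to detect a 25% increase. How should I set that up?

Solvent effects would be most people's first concern, but your DMSO is matched across groups.

What matters more for your calculation is that one portion of each sample stands in for the whole. If the responding material collects elsewhere, replication only measures the leftovers more precisely. In overnight cultures of mouse gut, fragments of lining drop into the medium and can take the whole detectable gene response with them, leaving tissue that seems inert.

Your equivalent of that medium is the pellet. Surface counts could stay near zero at every dose, giving a useless variance and making an active compound look inactive.

Expect day-six OP9 adipocytes to pellet with all the other stages, including many cells above 35 µm. Certain other cultures, including human marrow cells, can yield floating adipocytes, and since the reason is unknown, check both fractions at every dose. Compare them with a well-mixed, unspun aliquot, scoring diameter and droplet morphology together, because many small cells also stain for lipid. Then calculate your sample size from the variation in unspun adipocyte counts among independent inductions, and use that readout for the full experiment.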